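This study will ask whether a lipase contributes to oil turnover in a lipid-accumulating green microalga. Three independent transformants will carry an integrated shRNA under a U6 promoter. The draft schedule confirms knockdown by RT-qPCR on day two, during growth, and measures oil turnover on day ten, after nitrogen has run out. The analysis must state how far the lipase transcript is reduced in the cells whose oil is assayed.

The primary knockdown estimate will come from day ten, with days two and six providing context. In Schizochytrium, another oil-storing microbe, silencing from integrated Pol III hairpins can diminish as cultures age. Whether this alga does the same is unknown, so relying on day two risks crediting the assayed cells with repression they no longer have.

Each transformant will be compared with a control lacking shRNA, harvested on the same day. The reference gene will be checked for stability through growth and nitrogen depletion. After amplification efficiencies are verified, knockdown will be calculated as 1 − 2^(−ΔΔCt).

If knockdown holds, the early value will serve for this construct and process. Otherwise, turnover will be interpreted against the late value. Missing late samples will be handled with a range of possible losses, including none.

A decline large enough to compromise the experiment will prompt a comparison of the same construct with and without Schizosaccharomyces pombe RNA-dependent RNA polymerase, with growth and oil monitored. This enzyme can steady silencing in Schizochytrium but is unproven here. Unchanged turnover alongside weak day-ten knockdown will be reported as inconclusive.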